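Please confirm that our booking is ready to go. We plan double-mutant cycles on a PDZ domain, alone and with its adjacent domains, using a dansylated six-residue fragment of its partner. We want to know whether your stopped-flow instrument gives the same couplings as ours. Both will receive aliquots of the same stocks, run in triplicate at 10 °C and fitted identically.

A lone, truncated ligand would normally make us pause, because couplings depend on the whole bound assembly. Differences between constructs can shrink with a longer peptide, which matters when they are credited to the adjacent domains.

Your couplings may well depend on peptide length too. However, both instruments will see identical complexes, so any such dependence is common to both and can't change whether they agree.

The booking can proceed with the six-residue peptide alone. Bring the matched aliquots, run the triplicates, and fit as planned. Then compare each coupling between instruments, judging any gap against the combined replicate error.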